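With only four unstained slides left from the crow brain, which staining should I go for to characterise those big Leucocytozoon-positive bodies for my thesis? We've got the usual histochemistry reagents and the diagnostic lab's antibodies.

Assuming paraffin sections, I'd use H&E, alpha-smooth muscle actin and PAS, keeping one in reserve. Ordinary meronts packed inside a vessel can mimic a thick-walled megalomeront, though how often is unknown. If you already have a good H&E, save that slide too.

1. Start with H&E to show cytomeres, merozoites, the wall and any tissue reaction, and check that the bodies persist. One enlarged host cell with a huge nucleus, the central body, indicates a Leucocytozoon megalomeront, but one plane can miss it. A cellular lining, erythrocytes inside an intact wall and branches suggest a vessel.
2. Stain the adjacent section for actin, unless central bodies are clear. Try clone 1A4 at 1:500 for 30 minutes after pH 6 citrate retrieval (97 °C, 20 minutes), with normal vessels as controls. Capsules can label too, so report an intravascular meront cluster only when actin and anatomy agree. If neither stage fits, write "stage undetermined".
3. Use PAS with haematoxylin to outline the wall and vascular basement membranes. Typical times are 5 to 10 minutes in 0.5% periodic acid and 15 minutes in Schiff reagent.
4. If the positive result came from tissue PCR, spend the reserve on Leucocytozoon in situ hybridisation through a collaborating lab. PCR could be detecting blood stages while the bodies are Haemoproteus megalomeronts, which lack central bodies.

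With a slide to spare, Feulgen shows DNA in the central body and parasite nuclei, although merozoites may stain faintly. Hydrolyse in 5 M HCl for 40 to 60 minutes at room temperature, then give it an hour in Schiff reagent. Masson's trichrome shows collagen, but colours both capsules and vessel walls. You could also investigate the host cell or lining with von Willebrand factor for endothelium. Only use an antibody shown to work in birds, since many mammalian markers don't cross-react. Infected cells can also lose markers, so a negative means little.

Rehearse each method on other crow tissue fixed the same way, and check the unstained slides with the condenser diaphragm partly closed to see which contain the bodies. Scan each stained slide promptly, because you can destain the H&E and reuse it for another histochemical stain if you run short.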